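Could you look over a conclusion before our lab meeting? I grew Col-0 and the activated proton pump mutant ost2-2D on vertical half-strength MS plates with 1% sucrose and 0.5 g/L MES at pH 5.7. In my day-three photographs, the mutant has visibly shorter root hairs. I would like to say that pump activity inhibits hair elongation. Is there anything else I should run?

That conclusion could get the direction of the effect wrong. Activated pumps acidify plates containing so little MES, and external acidity shortens hairs even in wild type. On stronger buffer, your mutant may have the longer hairs.

Repeat with both genotypes on your current medium and on medium with 10 mM MES, which is 1.95 g/L anhydrous. Set both to pH 5.7 with KOH, and consider matching potassium, since activated lines are sensitive to it. Include Col-0 on a series from pH 5.7 to 5.0 to see the effect of acid alone.

Photograph everything on day three and measure several hundred hairs per group, using seedlings or plates as replicates. Calculate mutant minus Col-0 length for each medium, then test the genotype-by-buffer interaction. If the deficit disappears or reverses at 10 mM, that points to acidification of the agar.

No optimal concentration is established, so if roots still acidify the stronger plates, try more MES while checking that Col-0 grows normally. For the meeting, say only that the hairs are shorter on standard medium.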